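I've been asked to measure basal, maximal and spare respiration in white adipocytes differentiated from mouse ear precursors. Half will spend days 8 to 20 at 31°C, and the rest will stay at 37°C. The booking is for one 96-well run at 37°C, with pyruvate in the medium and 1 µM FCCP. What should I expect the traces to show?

Two thermal histories are going into one measuring condition. Whenever samples have different working ranges, identical treatment can hold one of them further from its best. I'm reminded of DNA-based sensors that fall silent at some temperatures while still binding their target, probably because the strand's starting shape shifts. A single temperature can get a working sensor rejected.

My cooled cells are the ones being moved, so theirs is the performance I could underestimate. I might report that they work harder with nothing extra to draw on.

For these cells, the known pattern is a basal rate about 2.5 times the control's at either temperature, and a higher maximum at 31°C that can be masked at 37°C. Nobody knows what caps it. If my maxima match, I can't call capacity unchanged or blame adaptation for a small reserve. I'll book a 31°C run containing both groups, titrate FCCP in all four conditions, and calculate spare capacity, maximal minus basal, separately for each.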